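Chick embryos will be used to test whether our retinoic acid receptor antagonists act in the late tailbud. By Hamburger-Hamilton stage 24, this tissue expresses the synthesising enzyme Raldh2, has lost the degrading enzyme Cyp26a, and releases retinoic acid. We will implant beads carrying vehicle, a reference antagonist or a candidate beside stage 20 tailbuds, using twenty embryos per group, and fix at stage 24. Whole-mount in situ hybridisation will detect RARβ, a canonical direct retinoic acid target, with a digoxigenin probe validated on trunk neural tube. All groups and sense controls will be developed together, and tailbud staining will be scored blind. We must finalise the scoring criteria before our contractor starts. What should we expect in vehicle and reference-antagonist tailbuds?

Raldh2 is present, Cyp26a is gone and retinoic acid is released, so the obvious expectation is strong RARβ staining with vehicle and less with the reference antagonist. But do those facts establish that tailbud cells transcribe RARβ? They establish ligand supply. A response also needs receptors, coactivators and an accessible promoter, and even direct targets vary between tissues. A tissue can release retinoic acid while barely expressing this gene.

Does the probe validation close that gap? It shows that the probe detects RARβ in trunk neural tube, where the transcript is abundant. The late tailbud is a different cell population, ending elongation and undergoing considerable cell death. If its baseline is near background, an effective antagonist has nothing visible to remove, and active and inactive compounds will score alike. Twenty embryos, blinding and sense controls cannot create that missing range.

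Could poor probe penetration hide a signal instead? Stage 24 embryos are thick, but the tailbud is small and exposed, so I doubt it. Could implantation itself alter staining? Vehicle embryos receive the same wound and bead, and all groups are developed together, so neither surgery nor colour development should masquerade as antagonism.

What about neighbouring tissue? Stained neural tube just anterior to the tailbud could be scored as tailbud signal, particularly if treatment changes tail shape. An anatomical boundary would prevent that, and nearby neural tube could then show separately whether the bead delivers active drug, although it would not prove action in the tailbud.

My forecast is a substantial risk of weak or absent RARβ in both vehicle and reference tailbuds. I cannot be sure of absence, but I would not write strong vehicle staining into the contract. First run a small stage 24 vehicle and reference pilot, scoring tailbud and adjacent neural tube separately. Finalise the RARβ criteria only if tailbud signal is clear and falls with the reference; otherwise the readout needs replacing before any candidate is judged.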